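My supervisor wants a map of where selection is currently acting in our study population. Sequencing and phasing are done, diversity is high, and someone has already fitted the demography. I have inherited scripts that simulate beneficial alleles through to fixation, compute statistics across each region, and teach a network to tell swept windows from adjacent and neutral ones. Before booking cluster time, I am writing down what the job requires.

First I'll add partial hard and partial soft classes, each with its own linked class, stopping those simulations at frequencies between 0.20 and 0.99. Otherwise the network will file most ongoing hard sweeps under linked, and hardly any under soft, probably because they resemble a fixed sweep's flanks. I would miss the very loci we want, even in the middle of a window. Nine classes should catch most of them at little expense to the existing five. Labs disagree on how well this holds, so I'll score both versions on withheld simulations.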